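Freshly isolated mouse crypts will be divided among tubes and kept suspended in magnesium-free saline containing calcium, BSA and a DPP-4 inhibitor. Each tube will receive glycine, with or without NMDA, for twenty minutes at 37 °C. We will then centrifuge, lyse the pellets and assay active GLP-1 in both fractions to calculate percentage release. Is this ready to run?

Breakdown of active GLP-1 is the obvious concern, but the DPP-4 inhibitor covers that.

The change of liquid is more interesting, since an exchange can carry off material that seemed securely placed. Rinsing printed spots of gene-delivery vector, for instance, can contaminate neighbouring spots, possibly by sweeping vector or cells across. In plated cultures, crypts can lift quickly without Mg²⁺ and go missing from the lysate, inflating percentage release.

That error requires a measurement that relies on attachment. These crypts are suspended from the outset, and the centrifuge collects them. Omitting Mg²⁺ to unblock the receptor costs no attachment, so proceed as drafted.

1. Divide the suspension evenly among the tubes.
2. Incubate for twenty minutes in the Mg²⁺-free saline with the planned additions.
3. Spin, collect the supernatants and lyse the pellets.
4. Calculate 100 × supernatant / (supernatant + lysate), using hormone amounts.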